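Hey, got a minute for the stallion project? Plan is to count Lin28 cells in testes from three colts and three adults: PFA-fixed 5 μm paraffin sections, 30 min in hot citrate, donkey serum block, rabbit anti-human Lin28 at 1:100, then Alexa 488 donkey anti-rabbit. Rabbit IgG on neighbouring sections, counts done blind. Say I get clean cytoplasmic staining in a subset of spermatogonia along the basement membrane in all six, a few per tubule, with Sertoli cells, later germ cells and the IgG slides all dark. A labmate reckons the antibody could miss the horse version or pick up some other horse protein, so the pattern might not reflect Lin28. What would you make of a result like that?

I'd start with whether the antibody could miss the horse protein. Lin28 is highly conserved among mammals, so recognition is likely, and a failure would give blank sections, which isn't what you're describing.

Binding to something else is possible, and rabbit IgG can't exclude it, because that control doesn't share the antibody's binding sites. But an unrelated protein would have to be cytoplasmic, restricted to a subset of basal spermatogonia, and undetectable in Sertoli and later germ cells in all six animals. That is just where I'd expect Lin28, which marks undifferentiated spermatogonia in other mammals, so it would be quite a coincidence. The paralogue LIN28B is the more credible cross-reactant, and it matters mainly if you want to claim LIN28A specifically.

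Then I ask whether the processing could paint that pattern. PFA and paraffin processing can leave green autofluorescence, and adult testis has lipofuscin, particularly in Leydig cells. Hot citrate exposes epitopes but can also expose sticky sites, and the donkey serum or secondary could contribute background, including binding to horse immunoglobulin. All of those act equally on the neighbouring IgG sections, though, and those are dark at what I assume is the same exposure. Fixation or retrieval could cost some weak cells, but neither would plausibly create this selective pattern.

So I'd read it as Lin28 in a subset of spermatogonia, most likely undifferentiated ones, in both colts and adults, and I'd go ahead with the counts. Aligning the immunogen with horse LIN28A and LIN28B is a quick way to answer your labmate, and a testis western would add support, but I wouldn't hold up the project for it. I'd call them Lin28-immunoreactive spermatogonia, and report them per Sertoli cell as well as per round tubule profile, since tubules enlarge with maturity.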